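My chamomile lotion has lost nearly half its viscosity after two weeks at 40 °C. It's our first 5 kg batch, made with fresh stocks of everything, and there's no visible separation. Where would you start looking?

My best bet is that the thickener is being weakened by electrolytes or drifting pH, especially if you use a carbomer or similar acrylic polymer. Fresh lots of chamomile extract or preservative can bring in extra salt or acid. First, though, make sure you measured both times at 25 °C with the same spindle and speed, since a warm sample could explain the whole drop.

I would then look in this order:

1. Check pH and raw materials. Compare pH and conductivity in the oven sample, a room temperature retain and an earlier good batch, and confirm that the new stocks are the same grades. Commercial extracts may contain acid added for stability, so read the chamomile's full composition and measure its pH at use level in your process water. If the lotion's pH has fallen, readjust a small portion. Recovery points to a need for better neutralisation, while high conductivity suggests changing the extract lot or using a more salt-tolerant thickener.

2. Review the scale-up. Five kilos cools more slowly and gets less shear from the same mixer, which can leave a weaker fatty alcohol network. This is the leading suspect if you use no polymer. Look for larger droplets or crystals under a microscope. Next time, combine both phases at 70 to 75 °C, homogenise with full batch turnover and stir gently down to 30 °C.

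3. Rule out microbes and enzymes. Botanicals can introduce either, and both can thin gums or cellulose thickeners without separation. Send off a plate count now, particularly if pH or odour has changed. Growth means discarding the batch and revisiting preservation, while enzyme activity calls for a heat-treated extract.

The most useful next experiment is three 200 g batches made by your original method: one with all the new stocks, one without chamomile and one with old lots, if available. Follow them weekly at 25 and 40 °C. If all hold, the larger process is the likely culprit. If only the chamomile-free and old-lot batches hold, replace the extract. As a fallback, try 0.2 to 0.3% xanthan gum for electrolyte tolerance.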